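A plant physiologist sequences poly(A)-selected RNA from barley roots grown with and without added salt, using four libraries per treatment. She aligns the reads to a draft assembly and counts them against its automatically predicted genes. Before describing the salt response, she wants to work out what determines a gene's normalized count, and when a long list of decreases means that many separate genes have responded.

Start with what enters the library. Some rRNA survives selection. Call its fraction f, the rRNA-matching reads divided by total reads, counting each once. A library with M other reads then holds M × f/(1−f) rRNA reads.

Now suppose the annotation lists ribosomal DNA segments as genes, as soybean Wm82.a2 does dozens of times. A model capturing a share a of the rRNA has the normalized count:

count/M = a × f/(1−f).

Between treatments, a cancels, so all such models show roughly the same fold change. If f were 2% versus 6%, they would all shift about threefold. Being abundant and separately annotated, they could pass the usual filters together. Fractional counting changes a but leaves that ratio intact.

One difference can therefore look like dozens, and the remedy is to identify the models by sequence. Search transcripts against nuclear and organellar rRNAs, starting near 90% identity over 100 bases. Remove matches, renormalize, retest and report each direction with and without them.

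This reasoning has not been benchmarked, so check that the flagged models shift as predicted. If the barley annotation has none, expect little effect.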